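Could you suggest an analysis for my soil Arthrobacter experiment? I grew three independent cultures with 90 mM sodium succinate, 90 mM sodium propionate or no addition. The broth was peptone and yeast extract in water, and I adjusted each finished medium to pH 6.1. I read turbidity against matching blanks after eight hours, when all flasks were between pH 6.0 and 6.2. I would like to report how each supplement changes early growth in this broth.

You can analyze these as a straightforward comparison with your untreated flasks. I would ask for more cultures if you had held pH with concentrated phosphate or a similar buffer. A buffer can leave the control untouched while greatly altering the response to an acid, and it takes a series of buffer concentrations to expose that. You added none, and your flasks stayed at essentially the same pH, so the concern does not arise.

First, confirm that your blank-corrected readings fall within the instrument's linear range. Divide each supplemented reading by the untreated reading from the same starting culture. Values below one indicate reduced growth, and values above one indicate improved growth.

Next, plot the individual ratios and their means. Run an analysis of variance on the corrected turbidities, with supplement as the treatment and starting culture as a block. Dunnett's test will compare each supplement with the control.

Finally, give the estimates with confidence intervals and the measured pH range. Describe them as the effects of the two sodium salts at 90 mM on eight-hour turbidity in your broth.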